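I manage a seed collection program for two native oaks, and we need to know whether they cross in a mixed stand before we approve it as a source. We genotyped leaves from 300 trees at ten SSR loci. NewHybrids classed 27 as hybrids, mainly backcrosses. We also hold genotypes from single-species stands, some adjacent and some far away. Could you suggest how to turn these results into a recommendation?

Measure how often your analysis calls a pure oak a hybrid before you judge the stand. From the adjacent and distant reference stands, simulate several hundred pure trees of each species, plus F1s, F2s and both backcrosses. Put them through NewHybrids with the same priors and threshold. Then calculate:

f = simulated pure trees called hybrids / all simulated pure trees.

A stand without hybrids should give about 300 × f calls. Put an interval around that count, reflecting both sampling and the uncertainty in f. If it includes 27, you have no demonstration of crossing.

The reason is that SSR alleles can mutate to equal lengths in different species, and ten loci are too few to average away accidental matches. False calls can approach a tenth of pure individuals, or about 30 of your trees, even when the run converges. That magnitude is thinly documented and may not hold for oaks, which is why you need your own estimate.

Continue as follows.

1. Analyze the same trees in Structure with two clusters. List those supported only by NewHybrids as undecided, since Structure can overlook real hybrids.
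2. Repeat the assignments with and without the reference stands, and on subsets of trees. Give little credit to calls that switch.
3. Send the 27 candidates and references for genotyping at thousands of SNPs. True recent hybrids should combine both ancestries and lie between the oaks on the principal component distinguishing them.
4. Test for present-day exchange with D = (ABBA − BABA)/(ABBA + BABA), using distant oak A, mixed-stand A, mixed-stand B and an outgroup, in that order. Assess significance by block jackknife. Ongoing local flow predicts a positive value, while similar sharing in both places points to older exchange or none.

Do not reject the stand on the present labels. If the SNPs reveal no admixture among trees growing together, that supports strong isolation there.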